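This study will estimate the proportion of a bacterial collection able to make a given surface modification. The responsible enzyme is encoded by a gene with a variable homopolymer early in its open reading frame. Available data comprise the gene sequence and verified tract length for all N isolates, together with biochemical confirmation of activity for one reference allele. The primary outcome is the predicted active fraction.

Isolates matching the reference will be scored ON (count A), and frameshifted isolates OFF. Those differing by a nonzero multiple of three bases will be scored unresolved (count U), because one residue gained or lost can inactivate an enzyme, so frame alone may overstate activity. How often this happens is unknown. We will report A/N to (A + U)/N, treating unresolved calls as missing in binary analyses. A length will be reclassified only after consistent assays of several independent isolates, with active and frameshifted controls, rechecked tracts and confirmed acceptor expression.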